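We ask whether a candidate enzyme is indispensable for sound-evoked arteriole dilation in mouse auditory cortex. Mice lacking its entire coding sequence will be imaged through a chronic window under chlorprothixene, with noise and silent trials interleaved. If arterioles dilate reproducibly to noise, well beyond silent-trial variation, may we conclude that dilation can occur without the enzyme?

Review: Residual enzyme, the usual objection, is excluded by the complete deletion. More interesting is the presence of a drug that may inhibit the measured response, since that can make a working system look broken. Chlorprothixene can largely extinguish dilation despite near-normal wide-field calcium. Reports conflict, so a study of response size should check for this and favour about 1% isoflurane alone.

To mislead, though, suppression needs a conclusion that rests on a weak or missing response. This one rests on a response being present. The sedative may well shrink it, but any clear dilation that remains has still happened without the enzyme. Given the stated result, the conclusion stands, and the authors can draw it without changing sedation.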